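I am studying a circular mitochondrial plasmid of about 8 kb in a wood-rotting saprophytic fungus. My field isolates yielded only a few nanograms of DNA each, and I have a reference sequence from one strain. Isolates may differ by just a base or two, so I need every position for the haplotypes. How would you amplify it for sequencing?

Use PrimeSTAR GXL with primers facing each other across a conserved, unique stretch, their 5′ ends about 130 bp apart. Back-to-back primers would erase any differences in about 50 bases. Surprisingly, the inward pair's small product does not crowd out a second one, which covers the whole plasmid plus the overlap and includes both primer sites internally. Gel-purify and sequence that larger product, and score each site from reads reaching beyond its primer's 5′ end. Variant recovery there has not been tested directly, so confirm mixed calls with a separate PCR across the region.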